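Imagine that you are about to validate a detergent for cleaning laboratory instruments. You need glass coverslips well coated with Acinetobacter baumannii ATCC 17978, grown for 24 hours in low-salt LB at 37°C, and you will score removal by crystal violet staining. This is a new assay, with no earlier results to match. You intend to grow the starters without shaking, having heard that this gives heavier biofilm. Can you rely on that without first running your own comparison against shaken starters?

Yes, you can. The effect is established for the very conditions you have chosen: this strain, on glass, in low-salt LB at 37°C, measured as stained biomass at 24 hours. A static starter gives much more biofilm there than a shaken one. You might think that you could take any overnight culture and let the dilution even things out, but the difference survives matching the optical density. And a detergent test needs a heavy coating, since a faint control leaves you very little removal to measure.

So let us walk through it. Grow the starter in LB for 24 hours at 37°C, with no shaking. Use the same medium, vessel, volume and age each time, and mix it the same way before you sample it.

Read its OD600, and dilute it directly to 0.05 in low-salt LB, which is 1% tryptone, 0.5% yeast extract and 0.5% NaCl. The starter volume is 0.05 times the final volume, divided by your reading. If you wanted 40 mL and the reading were 1.0, you would add 2 mL of starter to 38 mL of medium.

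Put 3 mL in each well of a 12-well plate, and stand an 18 × 18 mm coverslip upright in each. Include a few wells of sterile medium for blanks. Incubate for 24 hours at 37°C.

Now give some coverslips the detergent, and handle the controls identically with water. Dry them all, stain for 20 minutes in 0.04% crystal violet, and wash several times with distilled water. Release the dye in a fixed volume of 33% acetic acid, read at 600 nm, and subtract the blanks. The fraction removed is one minus the treated reading divided by the control reading.

Both of those readings must come from the same starter condition, or you could credit the detergent with a difference that the starters made. Write static starters into the protocol for every group, and begin the validation.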